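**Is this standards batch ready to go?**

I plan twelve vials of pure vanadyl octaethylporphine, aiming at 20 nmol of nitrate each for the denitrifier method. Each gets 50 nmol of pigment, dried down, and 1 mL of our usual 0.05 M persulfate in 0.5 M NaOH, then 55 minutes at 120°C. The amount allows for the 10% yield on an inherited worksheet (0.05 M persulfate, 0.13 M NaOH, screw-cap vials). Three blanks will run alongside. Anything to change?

**Best answer**

Your allowance for losses comes from one recipe, while your digestion uses another. Compensating for an inefficiency only works if the inefficiency is still there. When a change of conditions removes it, the compensation becomes the error.

In your case the change is in the base. About 0.1 M hydroxide disappears as that much persulfate decomposes, which leaves the worksheet's mixture very little and yours plenty. Meanwhile, each of your vials holds 200 nmol of nitrogen, and you are counting on nine tenths of it failing to become nitrate. Expect to get about ten times your target.

That is because your strongly alkaline reagent is known to convert this dried standard almost completely, even with no UV pretreatment. The low figure appears to belong to the weaker recipe, probably through lack of base, and the pigment's insolubility in water doesn't justify keeping it.

Cut the aliquots to 5 nmol, since each molecule supplies four nitrogens. Make sure the reagent contains 2.0 g of NaOH and 1.35 g of recrystallized potassium persulfate per 100 mL, and keep your drying, heating and blanks as they are. Before the denitrifier step, measure nitrate by chemiluminescence, which should show about 20 nmol above the blank.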